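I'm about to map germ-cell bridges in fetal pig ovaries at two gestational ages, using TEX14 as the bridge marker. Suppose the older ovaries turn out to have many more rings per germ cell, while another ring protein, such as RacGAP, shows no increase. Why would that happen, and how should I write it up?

That pattern is established in mice, though it may not carry over to pigs. Between E12.5 and E14.5, the proportion of mouse RacGAP rings bearing TEX14 goes from about half to about 90%, lifting only the TEX14 count. The reason is unsettled. Young bridges may acquire TEX14 late, or the RacGAP-only rings may be midbodies that vanish as mitosis ends, in which case lasting links could truly increase. Co-stain your pig tissue and give both counts per germ cell, with that proportion at each age. Describe the marker changes without claiming altered connectivity.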